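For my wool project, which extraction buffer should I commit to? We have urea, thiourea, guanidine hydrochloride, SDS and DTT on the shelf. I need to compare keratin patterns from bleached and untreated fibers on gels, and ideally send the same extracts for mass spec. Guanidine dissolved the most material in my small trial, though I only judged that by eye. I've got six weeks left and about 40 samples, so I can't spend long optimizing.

Commit to urea, thiourea and DTT, which extracts keratins well and suits both gels and mass spec. Guanidine may dissolve more, but it precipitates with SDS, so the gels take extra handling.

- Make fresh 7 M urea, 2 M thiourea, 50 mM DTT and 50 mM Tris, pH 8.5.
- Degrease and finely cut the wool, then shake 10 mg in 1 mL for 18 hours at 37 °C. Avoid higher temperatures, since hot urea carbamylates proteins.
- Spin at 15,000 g for 15 minutes and freeze the supernatant in aliquots.
- Measure protein by Bradford on diluted extract, since DTT and thiourea interfere with BCA. Run 10–20 µg in Laemmli buffer on a 4–20% gel without boiling.
- Give the mass spec facility the recipe so they can alkylate and clean up, and ask them to include cysteic acid in the search, since bleaching produces it.

Bleaching can change extractability, so record yield per milligram of fiber. Equal protein loads will compare composition, while equal extract volumes will show differences in recovery.

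Try two bleached and two untreated samples first, looking for strong keratin bands around 45–60 kDa. If they're weak, extend to 48 hours with fresh DTT. Failing that, add 2% SDS and have the facility remove it. If you fall back on guanidine, you may not need cleanup for Laemmli gels, though test it on wool first. Bring all extracts to about 3 M and run at 80 V until precipitate forms in the wells and the dye enters the stacking gel. Then switch off, flush the wells, replace the running buffer and continue. Once the pilot works, process everything in batches containing both treatments.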